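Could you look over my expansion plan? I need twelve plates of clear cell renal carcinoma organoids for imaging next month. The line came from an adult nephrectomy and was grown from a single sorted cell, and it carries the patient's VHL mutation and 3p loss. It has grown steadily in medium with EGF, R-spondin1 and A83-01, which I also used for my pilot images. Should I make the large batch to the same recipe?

Yes, use the same recipe. R-spondin1 and A83-01 cause trouble in cultures that contain normal kidney cells, because they help those cells outgrow the tumour. In that situation you would remove both and retain EGF. Your line descends from one cell and carries the tumour's alterations, so it has no normal population to encourage. Changing medium would only make your pilot images harder to compare. Freeze backup vials, expand at your usual split ratio, run your routine identity and mycoplasma checks, and image the plates at similar passages.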